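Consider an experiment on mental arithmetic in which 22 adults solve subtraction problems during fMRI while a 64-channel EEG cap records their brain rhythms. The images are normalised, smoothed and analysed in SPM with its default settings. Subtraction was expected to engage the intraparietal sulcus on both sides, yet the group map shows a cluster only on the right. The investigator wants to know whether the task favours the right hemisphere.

First establish whether the left sulcus was tested. EEG equipment, probably its cables, can darken images locally. SPM discards voxels that fall below 80% of the global mean in any volume, and one participant's loss becomes a group hole that no statistical threshold can fill. Overlay the group and individual masks on the anatomy, and inspect each mean functional image for dark patches. If excluded cortex retains signal, multiply each participant's smoothed, normalised volumes by G/M, where M is their mean image and G averages everyone's M, avoiding near-zero denominators. Refit both levels and confirm coverage before comparing hemispheres.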